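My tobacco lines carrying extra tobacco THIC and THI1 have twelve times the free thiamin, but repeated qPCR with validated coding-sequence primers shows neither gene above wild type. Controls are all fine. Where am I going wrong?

Probably nowhere. Coding-sequence primers count native and transgenic transcripts together, so totals can look normal if the plant turns its own copies down. With twelve times the thiamin, the construct is very probably working, so keep the lines.

These are the causes I'd consider, likeliest first.

1. Native transcripts have fallen, hiding the addition. Extra thiamin diphosphate lowers native THIC through its riboswitch, and THI1 can drop too, despite lacking one. This masking isn't established in tobacco, so assay native and transgenic messages separately.
2. The primers don't match the construct, especially if it was codon-optimised. Align them against the actual plasmid sequence, then amplify diluted plasmid. Tobacco has two subgenomes, so also check that you haven't cloned one homeologue and primed on the other. Failed or late amplification means you need new primers.
3. You are sampling at the wrong time or place. THIC follows a daily rhythm, and thiamin can accumulate or move from elsewhere. Harvest at dawn and dusk, in tissue where your promoter is active, splitting the same powder for RNA and thiamin.

For the next run, pair a primer in each transgene's coding sequence with one in the transcribed terminator, upstream of the polyadenylation site. Add native UTR pairs, treat with DNase, and include no-RT controls. Report transgene levels against two reference genes, since wild type should give no signal. Clear transgene signal with reduced native transcript confirms the first cause. Measure thiamin mono- and diphosphate too, since total B1 may have risen far less than free thiamin.

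If that remains unclear, compare protein by western or targeted proteomics, and confirm that null segregants have normal thiamin.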